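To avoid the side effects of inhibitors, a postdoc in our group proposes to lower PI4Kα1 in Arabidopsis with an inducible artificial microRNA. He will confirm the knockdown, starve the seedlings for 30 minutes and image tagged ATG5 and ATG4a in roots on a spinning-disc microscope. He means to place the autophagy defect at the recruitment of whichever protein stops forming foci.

The main gap is that losing foci need not mean leaving membranes. Both reporters look cytosolic in starved roots treated with the PI4-kinase inhibitor phenylarsine oxide, yet part of each still pellets with crude membranes. A knockdown could behave differently, so he should find out by fractionating parallel seedlings.

He needs control and knockdown roots, both fed and starved. Two clearing spins (1,600 × g, 15 minutes each) followed by ultracentrifugation (137,000 × g, 20 minutes) will give fractions to blot beside the lysate, with PIP2;7 and UGPase verifying the separation. Half of each lysate should receive 1% Triton X-100 before the last spin. Retained signal supports membrane association only if starvation drives it and detergent releases it together with PIP2;7. A separate urea gel, with an atg5 null for reference, should assess ATG8 lipidation.

He should proceed on that basis, claiming defective recruitment or retention if foci and pellet signal fall together at constant total protein. Should they disagree, he should present both with the lipidation blot and leave the defect unplaced.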